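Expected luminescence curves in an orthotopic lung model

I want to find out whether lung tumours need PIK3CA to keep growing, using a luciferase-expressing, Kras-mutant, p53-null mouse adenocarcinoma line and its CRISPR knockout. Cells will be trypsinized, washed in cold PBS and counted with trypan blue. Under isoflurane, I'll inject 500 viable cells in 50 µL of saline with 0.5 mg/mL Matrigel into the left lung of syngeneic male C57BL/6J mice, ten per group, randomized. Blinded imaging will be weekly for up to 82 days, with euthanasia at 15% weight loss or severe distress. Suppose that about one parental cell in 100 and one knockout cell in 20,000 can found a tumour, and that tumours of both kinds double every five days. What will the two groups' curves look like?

The curves depend first on how many founding cells each mouse receives. For the parental line, 500 cells at one in 100 gives five founders on average, so the Poisson probability of a tumour is about 99%. For the knockout, the average is 0.025, giving about 2.5% per mouse. There is therefore roughly a 78% chance that none of the ten knockout mice develops a tumour.

Longer observation cannot compensate for this. Eighty-two days allows about 16 doublings, or roughly a 90,000-fold expansion, but only where a founder exists. The knockout dose is fortyfold below that needed for one founder on average, so failure to establish will dominate the comparison, even though established tumours grow equally fast.

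Both groups may begin with a faint or undetectable signal. Nearly all parental mice should then show an exponential rise, about 2.6-fold per week once above background, reaching very roughly 400,000 cells by day 82. Knockout mice will most likely all stay at background, although an occasional one may rise later with the same slope on a log plot. This would look like a need for PIK3CA to keep growing, but it would actually reflect a 200-fold defect in initiation. Testing continued growth requires either about 100,000 knockout cells, to match five founders, followed by a comparison of slopes, or, more directly, inducible deletion of PIK3CA after tumours have formed.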